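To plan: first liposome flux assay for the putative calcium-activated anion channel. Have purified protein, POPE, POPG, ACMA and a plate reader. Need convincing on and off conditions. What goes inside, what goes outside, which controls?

I'll put sulfate inside and chloride outside, and switch the channel with external calcium. Chloride entry makes the lumen negative, so adding CCCP draws protons in and quenches ACMA. I also need CCCP, EGTA and tributyltin.

1. I'll reconstitute into 3:1 POPE:POPG at 10 mg/mL, starting at 1:100 and 1:1,000 protein to lipid by weight, with empty liposomes made alongside. Detergent removal must be thorough, since leaks collapse the gradient.

2. Inside goes 100 mM sodium sulfate, 0.5 mM EGTA and 10 mM HEPES at pH 7.0, loaded by freeze-thawing and extrusion.

3. Outside goes 125 mM NaCl, 0.5 mM EGTA, 10 mM HEPES at pH 7.0 and 2 µM ACMA, with osmolarity matched. That is my off condition. The on condition adds 0.6 mM calcium chloride, giving about 100 µM free. I'll readjust the pH afterwards, because calcium displaces protons from EGTA, and avoid millimolar free calcium, which can aggregate PG vesicles.

4. I'll dilute vesicles 50 to 100-fold into a black plate, in triplicate, exciting at 410 nm and reading at 490 nm. After a two-minute baseline, I'll add 1 to 2 µM CCCP and read for 15 minutes, comparing initial slopes normalised to baseline.

5. The controls are empty liposomes with and without calcium, no CCCP, and sulfate on both sides. A final addition of about 1 µM tributyltin, a toxic chloride/hydroxide exchanger, should quench any vesicles that still hold their gradient.

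A convincing result is quenching that needs protein, chloride and calcium, disappears with excess EGTA added before CCCP, and repeats with a second purification. A calcium titration, a pore mutant and a calcium-site mutant can follow.

If nothing quenches even with tributyltin, I'll suspect leaky vesicles. If tributyltin fails only in the off wells, I'll remake the vesicles with about 1.5 mM free magnesium and keep it in both conditions, since anionic membranes stripped of divalent cations may leak and look switched off, though that is probably less of a risk in this much salt. If only tributyltin works, I'll try nitrate outside, lower calcium in case of inactivation, and calcium on both sides in case the sensors face inward. If on and off both quench, I'll reduce the protein and raise the EGTA.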